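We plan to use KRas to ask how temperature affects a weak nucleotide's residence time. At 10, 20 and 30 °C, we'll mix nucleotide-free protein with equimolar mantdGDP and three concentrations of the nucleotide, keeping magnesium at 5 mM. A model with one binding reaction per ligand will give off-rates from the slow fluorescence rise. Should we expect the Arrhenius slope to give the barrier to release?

Your analysis takes a baseline on trust, namely how the system behaves without the thing being studied. When such a baseline is wrong, the discrepancy turns up as part of the measured effect. Microscopists who infer protein association from shortened fluorescence lifetimes meet this when a mutation, for unknown reasons, shifts the lifetime by itself.

Your assumed baseline is simple probe binding. But nucleotide-free KRas can give a slow phase unaided, consistent with about a quarter converting from a state that cannot bind. Wherever conversion lags behind replacement, your off-rate should come out too low. The slope could then partly describe the protein's conversion, and I can't predict which way it would tilt.

At each temperature, run 1 µM protein against 1 µM probe with no competitor, matching your longest recording. Test it against numerically integrated one-step binding. Where a further slow rise remains, add an exchanging non-binding state and fit that temperature's control and competition traces together, leaving the pool size free. If conversion and replacement have similar rates, confirm the off-rate by displacing prebound nucleotide with saturating probe before plotting it.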